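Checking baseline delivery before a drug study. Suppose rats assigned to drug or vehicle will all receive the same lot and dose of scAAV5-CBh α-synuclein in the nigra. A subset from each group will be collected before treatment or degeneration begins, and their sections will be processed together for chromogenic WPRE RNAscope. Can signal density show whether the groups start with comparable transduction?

Yes, it can. Density becomes unreliable as a delivery measure when this vector is compared with its CTE-containing null, which stains more weakly even at a higher dose. Here every rat receives one construct from one lot, and neither drug nor cell loss has had a chance to alter the signal.

Outline the nigra at matched levels, apply identical imaging and threshold settings with group identity hidden, and calculate one mean density per rat. Inspect needle placement and tissue quality in unusually faint animals. If the groups have similar densities, proceed with treatment.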